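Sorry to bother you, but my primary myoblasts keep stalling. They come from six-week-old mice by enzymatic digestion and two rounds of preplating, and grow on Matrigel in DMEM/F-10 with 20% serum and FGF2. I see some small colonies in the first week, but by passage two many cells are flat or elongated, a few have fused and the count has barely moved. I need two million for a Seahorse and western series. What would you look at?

My first suspect is early differentiation, probably with fibroblasts taking over. Stain a spare well for desmin and myogenin to tell which dominates.

1. If many are myogenin-positive, use fresh FGF2 at 5 to 10 ng/mL daily and split by 50 to 60% confluence, or sooner if colony centres crowd. Try another serum lot if that fails.
2. If the flat cells are desmin-negative, preplate for 20 to 30 minutes on uncoated plastic at each passage, and harvest only the cells that detach first.
3. If they're myogenic but sparse, replate in a smaller dish at about 5,000 to 10,000 per cm².

If they haven't picked up within a week, restart with these changes, using magnetic or flow sorting if available. Allow two to three weeks to reach two million. If new preps still start poorly, try a 40-minute digest with 10 µM SB202190 and 2.5 µM SP600125 throughout isolation, since digestion activates p38 and JNK, reducing early survival.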